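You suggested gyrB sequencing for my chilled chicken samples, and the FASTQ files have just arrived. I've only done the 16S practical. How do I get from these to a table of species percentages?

Use DADA2 in R, following its online guide, much as for 16S. First ask us for the primer sequences, amplicon length and a reference database covering both gyrB and the related gene parE, because SILVA won't work here. Broad gyrB primers can yield mostly parE from chicken spoilers such as Carnobacterium and Brochothrix, so discarding it undercounts them severalfold.

Remove primers with cutadapt, then filter, denoise, merge pairs and remove chimeras. Choose truncation lengths from your quality plots, leaving at least 20 bases of overlap. Try three samples first and count reads after each step.

Run assignTaxonomy against both genes together and BLAST any abundant unassigned sequences. Remove off-target reads such as chicken DNA, but keep unidentified gyrB and parE as "unassigned".

Finally, sum the gyrB and parE counts by species, divide by each sample's total for both genes and multiply by 100. The percentages are approximate, so compare with a mock community or 16S if you can. Check your blank, then export with write.csv.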